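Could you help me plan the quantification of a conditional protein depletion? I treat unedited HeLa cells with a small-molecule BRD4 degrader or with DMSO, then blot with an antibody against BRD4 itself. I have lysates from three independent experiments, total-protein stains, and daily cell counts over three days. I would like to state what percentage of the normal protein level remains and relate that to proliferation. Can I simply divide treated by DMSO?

Yes, you can. That ratio misleads when the control cells carry an inserted tag or regulatory cassette, because the insertion may have moved expression away from normal before treatment. Such lines need comparing with their parent through an assay that sees both forms of the protein. Your cells are unedited, so the DMSO wells already supply the normal level for this line.

I would proceed as follows.

1. Run a dilution series of control lysate to confirm that both strong and faint bands lie within the linear range.
2. Load each treated sample on the same gel as its DMSO partner, subtract background, and normalise to total protein.
3. Calculate percent remaining as 100 × treated / DMSO for each experiment. Subtract this from 100 to obtain percent depletion.
4. Show all three values with their mean and an uncertainty interval.
5. Compare proliferation with the same DMSO controls, and state when the lysates were taken, since depletion can change over time.

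You can then report the result as a percentage of the normal HeLa level.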